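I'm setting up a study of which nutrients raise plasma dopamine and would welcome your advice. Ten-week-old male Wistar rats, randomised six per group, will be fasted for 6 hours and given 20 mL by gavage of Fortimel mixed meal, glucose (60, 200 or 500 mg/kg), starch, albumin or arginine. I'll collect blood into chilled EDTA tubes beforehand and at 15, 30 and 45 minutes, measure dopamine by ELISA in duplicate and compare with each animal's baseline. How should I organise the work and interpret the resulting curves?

I'll start by setting the dose beside the animal. A ten-week-old male Wistar weighs roughly 300 to 350 g, so 20 mL is about 60 mL/kg. Usual gavage volumes are 5 to 10 mL/kg, with 20 mL/kg as an upper limit, and the stomach comfortably holds only a few millilitres. Emptying takes tens of minutes and cannot keep up with a bolus delivered in seconds. I would expect severe distension, forced passage into the intestine, and reflux with possible aspiration or gastric injury.

That also affects the measurement, because plasma dopamine comes substantially from sympathetic nerves and the gut. Distension and distress could shift it as much as any nutrient, within the same 45 minutes. The lowest glucose dose is only about 20 mg in 20 mL, essentially a water load, while Fortimel supplies roughly 20 to 30 kcal or more and empties much more slowly. The disturbance would therefore differ between groups, and subtracting baseline cannot remove it.

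Then I wonder about blood supply. The rat has roughly 20 mL, so four draws should total no more than about 2 mL, giving around 250 µL of plasma each. Free dopamine is typically tens to a few hundred pg/mL, so that may be marginal for duplicate ELISA, depending on the kit.

I would not run this at 20 mL, since the curves could not be read as normal nutrient responses. Check whether 2 mL was intended, and give a uniform 5 to 10 mL/kg, adjusting concentrations to preserve the doses. Add a volume-matched water group, habituate the rats, preferably sample through catheters, and confirm assay sensitivity at your plasma volume. Spin samples cold and freeze them promptly with a kit-compatible antioxidant. A nutrient then counts as raising dopamine if its change from baseline exceeds that with water, with a graded glucose response adding support.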